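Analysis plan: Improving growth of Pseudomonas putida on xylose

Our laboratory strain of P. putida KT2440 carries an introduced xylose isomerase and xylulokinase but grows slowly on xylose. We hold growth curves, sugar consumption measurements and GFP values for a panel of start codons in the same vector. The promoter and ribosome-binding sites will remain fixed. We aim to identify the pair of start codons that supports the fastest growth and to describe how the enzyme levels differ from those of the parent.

Codons will be chosen by randomizing them on the two target genes and measuring growth. The GFP values will not be used to shortlist them, because relative strengths can change severalfold between genes with identical upstream sequences. Even the order of canonical starts may not carry over.

1. We will inspect the early codons of both genes for other in-frame starts, which could maintain expression regardless of the edit.

2. We will amplify each gene with N at all three start positions and combine the products by Golden Gate assembly. Pool sequencing must show roughly equal amounts of the four bases at each position.

3. There are 64² = 4,096 pairs, but we need only a useful one. We will size the screen using P = 1 − (1 − f)^n, where f is the acceptable fraction and n is the number of clones. Assuming f = 0.005, 600 clones give about 95%. Because many pairs may be inactive, colony size on xylose agar will serve as a prescreen.

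4. Shortlisted clones will be grown in replicate beside the unmodified parent. We will rank them by growth rate and also record biomass, xylose consumption and xylulose. Accumulating xylulose will suggest that the kinase is limiting.

5. Leading clones will be sequenced, rebuilt in fresh host cells and retested. None will be rejected for having unconventional starts.

6. We will quantify both proteins before describing either as raised or lowered, piloting each construct across a wide dilution series. A strain lacking the genes will be the negative control, since a codon silent on GFP may be active here. Expression alone will not be taken as proof of initiation at the edited codon.

The evidence for this strategy is limited to a few E. coli genes, and its advantage over smaller pools is untested. We will check transferability in our host by comparing measured protein levels with the GFP ranking.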